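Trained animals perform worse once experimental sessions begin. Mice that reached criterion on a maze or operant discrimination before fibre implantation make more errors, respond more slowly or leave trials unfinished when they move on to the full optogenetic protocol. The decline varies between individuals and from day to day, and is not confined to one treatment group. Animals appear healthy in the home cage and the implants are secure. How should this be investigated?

The likeliest cause is the tether, since cable drag and connection stress vary between animals and days. Next come distraction by visible light, then lost training or motivation after surgery.

Run the same mice untethered, tethered without light, and tethered with light blocked at the ferrule, in counterbalanced order.

If tethering hurts performance, check that the commutator turns freely, support the cable and habituate for three to five days, allowing ten minutes after connection. If blocked light does, cover the junctions and add masking flashes. If untethered mice also fail, check restriction weights and retrain to criterion.

Should only the full protocol impair them, including opsin-negative controls, suspect heating or light reaching the retina internally, and reduce power or duty cycle. Train future cohorts to criterion while tethered.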